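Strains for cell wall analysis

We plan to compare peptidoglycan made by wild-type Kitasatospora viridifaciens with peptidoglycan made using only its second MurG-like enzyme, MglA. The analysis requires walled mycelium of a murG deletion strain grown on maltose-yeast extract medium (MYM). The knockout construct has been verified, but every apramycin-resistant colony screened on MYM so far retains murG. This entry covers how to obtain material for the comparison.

1. Repeat the selection on L-phase medium (LPMA), which contains 20% sucrose. MYM can fail to yield this mutant even though MglA supports its normal growth there once it is established.
2. Restreak and screen on LPMA too, because murG is lost only at the second crossover.
3. Confirm its absence by sensitive PCR, since resistant cells can retain intact chromosome copies.
4. Move confirmed mutants promptly to MYM and check for hyphae before harvesting, because prolonged osmotic stress can select wall-free variants.

The evidence is qualitative, so select on MYM in parallel.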